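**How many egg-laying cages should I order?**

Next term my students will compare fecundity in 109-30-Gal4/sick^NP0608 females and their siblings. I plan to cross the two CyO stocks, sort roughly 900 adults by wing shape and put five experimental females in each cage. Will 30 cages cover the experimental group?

Those cages would probably stand empty. Your estimate assumes one third straight wings, but 109-30-Gal4 is an insertion in *sickie* (*sick*) and fails to complement lethal sick^NP0608. Expect few or no adults with both. The failure has only been described briefly, so stray survivors aren't excluded.

For any replacement pair, identify the driver's host gene, count wing classes in a small cross, and check the straight-winged flies' health and fertility. Drop this genotype from the practical, and order cages once a replacement has shown a usable yield.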